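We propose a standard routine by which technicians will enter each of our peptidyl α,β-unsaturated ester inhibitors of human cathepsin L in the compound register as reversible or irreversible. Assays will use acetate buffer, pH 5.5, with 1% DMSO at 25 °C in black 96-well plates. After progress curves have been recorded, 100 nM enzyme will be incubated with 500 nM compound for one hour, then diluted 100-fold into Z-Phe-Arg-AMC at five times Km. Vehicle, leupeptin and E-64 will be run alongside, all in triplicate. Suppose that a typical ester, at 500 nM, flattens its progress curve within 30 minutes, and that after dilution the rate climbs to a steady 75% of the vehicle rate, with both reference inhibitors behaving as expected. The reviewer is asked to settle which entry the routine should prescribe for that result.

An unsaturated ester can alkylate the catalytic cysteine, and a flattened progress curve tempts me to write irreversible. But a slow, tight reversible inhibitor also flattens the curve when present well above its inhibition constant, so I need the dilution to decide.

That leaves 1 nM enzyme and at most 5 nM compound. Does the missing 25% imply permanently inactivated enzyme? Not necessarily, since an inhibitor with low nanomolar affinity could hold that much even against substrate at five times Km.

So a reversible compound fits, but I also need to know whether this routine would recognize every irreversible one. Leupeptin shows that it can detect release, and E-64 shows that it can detect rapid, permanent inactivation. Neither represents an ester that binds first and alkylates slowly. After an hour, much of that ester could still leave on dilution, giving just the climbing rate described. An unsaturated ester is a mild electrophile, so I cannot assume that it keeps pace with E-64, and the flat progress curve only tells me that the enzyme was inhibited.

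This shows me a blind spot, without telling me whether these compounds fall into it. The rest is an empirical matter that no argument would supply. Some esters of this kind do look reversible against cathepsin L after an hour, yet allow almost no recovery after an overnight incubation.

I would prescribe "undetermined" for this result, with the preincubation time recorded. The technician should then compare 1 and 12 hours at the same concentrations, each against equally aged vehicle so that ordinary enzyme decay is not counted as inactivation. Substantial, unchanged recovery would justify "reversible" over that period, and a fall towards zero would justify a provisional "slowly irreversible". Twelve hours is only a starting point, so I would extend it if recovery were still declining.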